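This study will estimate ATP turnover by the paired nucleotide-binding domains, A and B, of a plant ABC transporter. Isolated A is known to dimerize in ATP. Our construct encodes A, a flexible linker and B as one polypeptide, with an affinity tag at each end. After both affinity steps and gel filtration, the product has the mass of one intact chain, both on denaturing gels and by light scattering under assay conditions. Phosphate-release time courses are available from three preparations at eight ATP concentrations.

We will calculate turnover directly, dividing the fitted maximum rate by the molar concentration of the purified protein. Initial rates will come from the linear part of each time course, after subtraction of the no-enzyme blank. Each preparation will be fitted separately to a saturation curve, allowing for cooperativity if the data require it.

A correction for composition would be needed if A and B were separate chains and A could assemble into a competing homodimer. Such a species can accompany a weak heterodimer through two affinity steps and a sizing column, contributing its own activity. In our construct, however, each intact chain carries exactly one A and one B. Two A domains could meet only by bringing two chains together, and the protein has the mass of a single chain under assay conditions. We will therefore assign the activity to the A/B construct without homodimer subtraction or selective interface mutations.

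We will report the mean and spread across preparations, and state that the value describes linked, isolated domains rather than the complete transporter.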